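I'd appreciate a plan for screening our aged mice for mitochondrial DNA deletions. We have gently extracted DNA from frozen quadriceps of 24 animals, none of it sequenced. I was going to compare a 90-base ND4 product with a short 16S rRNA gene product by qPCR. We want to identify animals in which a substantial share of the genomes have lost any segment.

The customary ND4/16S ratio sees only deletions touching those 90 bases, so genomes missing other segments count as whole.

Instead, cover the circle with overlapping 1–2 kb amplicons, run separately with their own standard curves. Divide each count by a similarly long reference in the usually retained 16S region, and flag animals whose lowest ratio falls below the range of intact controls.

Check product sizes, because a deletion contained within one amplicon may still amplify. This adapts an HPV assay, so establish sensitivity with known mixtures and sequence candidate breakpoints.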